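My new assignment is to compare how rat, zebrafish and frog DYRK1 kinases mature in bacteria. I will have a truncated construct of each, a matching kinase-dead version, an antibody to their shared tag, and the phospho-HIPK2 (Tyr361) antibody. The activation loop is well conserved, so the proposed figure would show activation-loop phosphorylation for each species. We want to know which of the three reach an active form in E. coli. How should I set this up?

Above all, I must define the readout as tyrosine autophosphorylation and take "activation loop" off the figure. With truncated rat DYRK1A made in bacteria at 37 °C, this antibody still detects Y321F, although the target tyrosine is gone. Kinase-dead partners cannot catch that, because they lose every autophosphorylation site together. The effect isn't established for the fish and frog proteins, but a conserved epitope is no reason to assume specificity in them.

Fortunately, asking whether a kinase folded into an active form does not require knowing which tyrosine I see. My steps are these.

1. I will express each wild type and its kinase-dead partner under the same conditions.
2. I will use the tag to match the amounts of kinase, then blot each pair in neighbouring lanes with the phospho antibody.
3. Where a band is present in wild type and absent from its partner, I will record that the kinase autophosphorylated on tyrosine and so reached an active form. I will not translate a darker band in one species into fuller phosphorylation of its activation loop.
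4. If we want to name the residue, I will first make the activation-loop tyrosine-to-phenylalanine mutant for each species, Y321F in the rat. Each goes through our own expression system and onto a blot beside equal amounts of its wild type and kinase-dead version.
5. Wherever that mutant rises above kinase-dead background, I will treat the antibody as not site-specific for that protein. Where it goes blank, I need evidence that it still autophosphorylates elsewhere before crediting specificity, as the substitution can weaken the kinase.
6. I will not subtract mutant signal to get a corrected value. The mutation might itself divert phosphorylation to other tyrosines.

For the maturation question, the three matched pairs will do. I will go ahead with those under the heading "Tyrosine autophosphorylation of DYRK1 kinases in E. coli".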